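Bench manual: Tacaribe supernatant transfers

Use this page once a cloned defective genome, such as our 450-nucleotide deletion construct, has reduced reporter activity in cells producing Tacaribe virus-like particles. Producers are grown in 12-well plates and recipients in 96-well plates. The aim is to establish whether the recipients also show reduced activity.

Recipients are customarily pre-transfected with nucleoprotein (NP) and polymerase (L) for brightness. This can nearly erase the inhibition despite reduced minigenome packaging, probably by easing competition for those proteins.

1. Use a nanoluciferase minigenome near natural segment length, since short ones can escape inhibition. Verify that halving producer NP and L lowers activity, which shows they are limiting.
2. At 72 hours, transfer supernatant to untransfected recipients, and read 72 hours later. These wells decide the result because they have no surplus machinery.
3. Put the same supernatants on supplemented recipients. Evidence for masking is limited, so check it locally.
4. Calculate activity with the construct divided by activity without it, separately for each set. A reduction confined to untransfected wells indicates masking.
5. Require control activity to exceed the no-L producer background clearly and fall on dilution, so that losses are detectable. If helpers are unavoidable, scale by well area, titrate, and retest dilution.
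6. Assay both RNAs in particles to assess delivery. Demonstrating continued competition also requires matched minigenome input.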